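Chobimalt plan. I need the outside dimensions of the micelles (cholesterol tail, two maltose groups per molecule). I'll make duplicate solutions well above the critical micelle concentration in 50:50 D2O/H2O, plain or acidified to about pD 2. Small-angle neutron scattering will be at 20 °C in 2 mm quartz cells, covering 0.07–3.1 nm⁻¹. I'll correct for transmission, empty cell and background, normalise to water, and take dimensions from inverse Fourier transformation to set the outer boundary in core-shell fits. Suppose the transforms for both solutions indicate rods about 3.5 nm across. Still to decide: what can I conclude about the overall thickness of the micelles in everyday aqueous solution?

Your transform will show only those parts of the micelle that differ from the solvent in scattering length density, so it helps to compare rough values. In units of 10⁻⁶ Å⁻², H2O is −0.56 and D2O is 6.4, putting your mixture at 2.9. The cholesterol core is about 0.2. Maltose starts near 1.8, but its hydroxyl hydrogens exchange with the solvent well before you measure, bringing it to roughly 2.7–2.9.

That leaves a core contrast of about 2.7 against a sugar contrast of 0.2 or less. The four glucose units occupy about as much volume as the sterol, so they supply under a tenth of the scattering amplitude, spread through a hydrated shell and sitting on a strong incoherent background from H2O. The headgroups are essentially matched out. Consistent with that, two cholesterol lengths of about 1.7 nm already account for your 3.5 nm. Using this as the outer boundary would force the fitted shell inside what is really the core. Acidification barely changes the contrast, so both solutions share the same blind spot.

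Solvent isotope effects and instrumental smearing are much smaller concerns. Heavy water may shift aggregation and rod length, but thickness is largely set by molecular length. Typical smearing softens scattering features without removing nanometres from a diameter, and your q range is adequate for this cross-section.

You can conclude that both solutions contain rods with cores about 3.5 nm across, but their overall thickness remains unmeasured. Allowing 1–2 nm of hydrated sugar on each side gives roughly 5.5–7.5 nm in ordinary water, as an estimate only. To measure it, repeat in nearly pure D2O, where the sugar contrast rises to roughly 2.5, and fit both contrasts together with the outer radius free. Alternatively, use SAXS in H2O, where the electron-rich sugar shell shows clearly.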